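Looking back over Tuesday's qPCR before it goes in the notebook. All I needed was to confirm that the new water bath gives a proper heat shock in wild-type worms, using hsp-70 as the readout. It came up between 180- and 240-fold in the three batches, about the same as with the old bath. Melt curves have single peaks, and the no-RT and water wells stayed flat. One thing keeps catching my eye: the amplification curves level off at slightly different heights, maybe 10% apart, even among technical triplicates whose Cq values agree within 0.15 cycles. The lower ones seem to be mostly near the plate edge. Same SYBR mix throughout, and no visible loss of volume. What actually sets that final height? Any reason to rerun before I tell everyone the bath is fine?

There's no reason to rerun, and you can tell everyone the bath is fine. A 10% spread in plateau height is normal, and Cq is measured earlier, during exponential amplification, where your triplicates agree well.

The final height mostly reflects three things:

1. The optics determine how much light is collected from each well. Edge wells often read slightly lower because illumination and collection are less efficient there, which is the likeliest explanation for your pattern. The seal and plastic add some variation too.

2. The chemistry determines when amplification stalls. Primers run down, product strands reanneal before primers can bind, and accumulated DNA ties up the polymerase. Small temperature differences across the block can shift that endpoint, which says very little about starting template.

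3. The amount of dye limits how brightly the product fluoresces, so small pipetting differences show up in the plateau.

None of these undermines a 180- to 240-fold induction in three batches, with single melt peaks, clean controls and agreement with the old bath. For the notebook, you could write: "New bath validated, hsp-70 induced 180- to 240-fold (three batches), comparable to old bath. Plateau heights varied about 10%, mostly lower at plate edges, with replicate Cq values within 0.15 cycles." Add the bath temperature, shock duration and recovery time so others can match your conditions.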